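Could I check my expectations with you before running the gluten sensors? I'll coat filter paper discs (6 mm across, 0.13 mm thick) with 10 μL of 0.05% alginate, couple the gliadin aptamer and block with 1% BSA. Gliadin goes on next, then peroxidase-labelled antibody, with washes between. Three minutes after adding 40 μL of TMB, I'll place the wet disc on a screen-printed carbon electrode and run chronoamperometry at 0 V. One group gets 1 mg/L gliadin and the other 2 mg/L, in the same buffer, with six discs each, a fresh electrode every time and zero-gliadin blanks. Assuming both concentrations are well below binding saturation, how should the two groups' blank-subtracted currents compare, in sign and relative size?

The electrode responds to oxidized TMB made by the captured peroxidase. At 0 V against the usual silver reference, this product is reduced, giving a cathodic current proportional to its concentration at a fixed sampling time. Below saturation, twice the gliadin captures about twice the labelled antibody, which makes about twice the product in three minutes.

One concern is that the paper could obstruct the electrode. However, filter paper is mostly pore space, and the wet disc holds a few microlitres of electrolyte against the carbon. The coating amounts to only 5 μg of alginate, far too little to seal those pores. Dissolved TMB carries the signal, so the enzyme needs no electrical contact. Fibres may slow diffusion or retain some product, but by a similar fraction in both groups, which cancels in the ratio. Distorting the comparison would require an obstruction that depends on gliadin concentration, and nanogram amounts of protein cannot plausibly provide that on a BSA-blocked disc.

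Without any gliadin, there would still be a small current from nonspecifically retained antibody, spontaneous TMB oxidation and electrode charging. The blanks share all of these, so subtraction removes them. Substrate depletion could compress the ratio, but only if a substantial fraction of the TMB or peroxide were consumed, and nothing in this short incubation with low occupancy points to that.

Both groups should therefore give negative, reduction currents after blank subtraction, using the usual sign convention. The 2 mg/L group should have about twice the magnitude of the 1 mg/L group when read at the same time after the potential step.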